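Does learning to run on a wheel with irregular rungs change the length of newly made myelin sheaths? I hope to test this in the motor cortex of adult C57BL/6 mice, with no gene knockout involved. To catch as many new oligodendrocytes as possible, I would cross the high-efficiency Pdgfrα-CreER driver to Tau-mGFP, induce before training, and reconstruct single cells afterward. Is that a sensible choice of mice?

Use the less efficient Pdgfrα-CreERT2 transgenic from 2008, a separate line from your 2010 BAC driver. Yours is reportedly progenitor-specific with Rosa26-YFP, but with Tau-mGFP it fills the motor cortex with GFP, so single cells cannot be identified. The less efficient line labels a countable subset with resolvable internodes.

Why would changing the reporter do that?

The cause is unknown, as are the labeled cell types. Tamoxifen might induce recombination outside the lineage, or recombination might occur without tamoxifen during development. Neither is established.

The problem is known from one colony, and any new pairing needs a pilot. Stain for GFP and PDGFRα at day 7 and at your endpoint, looking for distinct lineage cells and nearly blank vehicle-treated littermates of the same genotype.

If you later add a floxed gene, deletion will be partial, so confirm cell production using the efficient driver with EdU and CC1, without Tau-mGFP. For your training question, pilot the 2008 line and trace with it once it passes.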